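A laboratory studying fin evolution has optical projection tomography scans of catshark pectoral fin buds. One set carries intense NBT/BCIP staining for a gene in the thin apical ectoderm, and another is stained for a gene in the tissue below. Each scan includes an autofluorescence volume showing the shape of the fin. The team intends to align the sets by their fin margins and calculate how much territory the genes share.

Start with what each specimen provides: an anatomical image A(x) and a signal image S(x). Landmarks p are picked in A and paired with reference landmarks q. A thin-plate spline T is fitted so that T(p) = q, and the mapped signal is M(y) = S(T⁻¹(y)). Its position therefore depends on the anatomy being visible.

Precipitate absorbs light, so, roughly, A(x) = F(x)t(x), where F is the true autofluorescence and t is the fraction surviving absorption. In darkly stained apical ectoderm, t approaches zero. Thus T is least reliable exactly where S is strongest.

One might continue by arguing that landmarks picked beneath the invisible margin will drive its signal outward, leaving a gap. In practice, such signal spreads inward and falsely overlaps the mesenchyme. This direction is known from observation, with blur and poor landmarks both probably contributing. Its size has not been measured, so there is no correction to subtract.

The procedure follows from these relations.

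1. Keep t high. Detect the apical gene with a peroxidase-linked antibody and fluorescent tyramide, without glutaraldehyde. For the deeper gene, scan a staining series and select a level that leaves A intact.
2. Make F strong in the reference by fixing an unstained, stage-matched fin in 4% paraformaldehyde with 0.2% glutaraldehyde.
3. Choose p on the margin, at the body wall and at proportional axial distances. Fit T, verify the warped anatomy, and then transform S.
4. Take the median of M at each voxel over about four or more fins. This suppresses outliers but preserves any common bias.
5. Estimate that bias by mapping markers of adjacent, separate tissues. If they overlap to depth d, shared territory of depth near d is unresolved.

Fluorescence can lower d but should not be expected to abolish it. Assigning expression to either touching layer still requires sections or double labelling.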